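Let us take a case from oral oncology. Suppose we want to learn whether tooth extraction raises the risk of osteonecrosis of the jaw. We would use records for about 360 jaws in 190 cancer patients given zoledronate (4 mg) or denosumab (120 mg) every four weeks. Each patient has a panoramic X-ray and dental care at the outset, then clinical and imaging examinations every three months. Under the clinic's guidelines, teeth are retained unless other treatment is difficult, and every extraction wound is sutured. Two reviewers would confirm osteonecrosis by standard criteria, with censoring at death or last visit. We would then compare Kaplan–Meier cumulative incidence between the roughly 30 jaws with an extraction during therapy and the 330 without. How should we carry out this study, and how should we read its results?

The detail to notice is that teeth are retained unless other treatment is difficult. Our 30 extraction jaws will therefore mostly be those with advanced periodontitis, persistent apical infection or root fracture. Local infection is itself a risk factor for osteonecrosis, and a tooth may become loose or painful because the bone beneath it is already necrotic. Extraction would then uncover disease that we might wrongly blame on it. Because this selection affects nearly the whole extraction group, it could produce a large difference even if the procedure were harmless. Baseline dental care and suturing do not remove it.

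We should thus expect more osteonecrosis in the extraction jaws, but the two curves cannot tell us whether extraction caused it. To approach that question, we would record apical lesions, periodontal bone loss and signs of infection at every visit, and have reviewers who are blind to outcome check pre-extraction images for early necrosis. We would then compare jaws with similarly diseased teeth that were extracted or retained, accounting for the drug and its duration.

We must also treat extraction as a time-varying exposure, counting each jaw as unexposed until the procedure. Otherwise, we credit the extraction group with earlier months that were necessarily free of diagnosed disease. Our standard errors should allow for two jaws sharing a patient, and we should treat death as a competing event, since Kaplan–Meier estimates will overstate absolute risk. With only 30 exposed jaws, we can adjust for few factors and will have wide intervals.

If the excess persists among comparably diseased jaws, a contribution from extraction becomes more credible. If it largely disappears, the underlying dental disease is the likelier explanation. The crude comparison alone would give us no grounds for leaving infected teeth in place.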